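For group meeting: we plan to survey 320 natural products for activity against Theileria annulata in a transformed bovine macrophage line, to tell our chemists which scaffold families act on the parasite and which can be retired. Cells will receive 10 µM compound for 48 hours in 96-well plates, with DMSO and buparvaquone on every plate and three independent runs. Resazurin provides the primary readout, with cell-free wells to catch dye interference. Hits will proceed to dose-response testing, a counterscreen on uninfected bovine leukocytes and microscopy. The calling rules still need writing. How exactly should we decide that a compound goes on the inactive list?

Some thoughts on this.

Resazurin will mostly report the bovine cells' metabolism, so the question is how faithfully that follows damage to the parasite. Theileria drives their proliferation, which makes the link real. General toxicity should be caught by your counterscreen, and direct dye chemistry by the cell-free wells. Neither, however, rescues an active compound that looks negative.

What are the cells doing during those 48 hours? A macrophage with a damaged schizont still has the signalling proteins and metabolic machinery it had before dosing. It may divide again, and can keep reducing dye after it arrests. Meanwhile, the DMSO cells grow denser, deplete their medium and may exhaust the dye, narrowing the difference. Buparvaquone would expose a badly compressed assay, but a good response only shows that you can detect a potent compound with its particular speed and mechanism. A slower scaffold could injure the parasite while leaving the signal nearly normal.

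Because only hits reach microscopy, that mistake would never be discovered, and three runs would simply repeat it. Related compounds could share the delay, costing you a whole family. I think this is a substantial risk, although I cannot predict how many compounds it affects.

I would label resazurin negatives only as having no effect on host metabolism at 48 hours. Before retirement, give them a longer exposure, around 96 hours at a density that keeps controls growing, and image stained schizonts. Call a compound inactive at 10 µM only if, in all three runs, host cell count, the infected fraction and parasite nuclei per cell stay within a preset margin of DMSO, say 20%, with normal schizont morphology and a clear buparvaquone response. Retire a family only when several diverse members meet that rule.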